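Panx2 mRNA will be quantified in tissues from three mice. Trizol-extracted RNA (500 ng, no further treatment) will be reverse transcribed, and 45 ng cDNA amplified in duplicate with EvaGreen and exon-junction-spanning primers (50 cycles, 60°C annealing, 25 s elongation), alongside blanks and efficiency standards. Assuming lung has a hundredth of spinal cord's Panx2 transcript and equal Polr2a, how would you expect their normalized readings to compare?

EvaGreen reports any double-stranded product, so specificity comes from the primers. Trizol RNA without DNase treatment can carry some genomic DNA, which could in principle inflate a weak lung signal. However, primers spanning an exon junction lack a continuous binding site in genomic DNA, where the intron interrupts it, so carryover should contribute negligibly.

Lung should therefore read about 0.01 relative to spinal cord after normalization. With efficiency near 100%, its Panx2 signal will cross threshold roughly 6.6 cycles later, while Polr2a crosses at about the same cycle in both tissues. The standards will supply the exact efficiency correction, and the three mice should scatter around that hundredfold difference.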